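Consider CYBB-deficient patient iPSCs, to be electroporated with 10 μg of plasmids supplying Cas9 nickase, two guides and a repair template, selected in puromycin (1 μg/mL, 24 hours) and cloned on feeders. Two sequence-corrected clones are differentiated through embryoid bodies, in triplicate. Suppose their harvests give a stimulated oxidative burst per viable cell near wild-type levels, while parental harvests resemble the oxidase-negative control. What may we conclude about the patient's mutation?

CYBB encodes gp91phox, the catalytic subunit of the phagocyte NADPH oxidase. If the patient's variant disables that enzyme, restoring the normal sequence should restore the stimulated burst. The question is whether anything else separating the corrected clones from their parent could produce the same result.

One possibility is that electroporation, puromycin and cloning damage the cells' capacity to form monocytes, so that the harvests differ in composition. However, such damage would lower the burst per viable cell in the corrected clones, hiding a rescue. Their activity is near wild type, so they evidently make functional phagocytes in ample proportion. To explain the result by composition, the parental line would have to yield almost no phagocytes while both subclones yielded normal proportions. Cloning can select better differentiators, but so extreme a difference is unlikely when the parental cultures produce viable harvests by the same method, and a modest shortfall would give a reduced burst that was still above background. CD14 staining of the harvests would readily document this.

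Another possibility is that an off-target edit or a variant picked up during cloning restores the signal. It would have to bypass a defective catalytic subunit, respond to stimulation and reach roughly normal activity in both clones. That is far less plausible than the intended repair, especially with paired nickases, which limit off-target cutting.

The supported conclusion is that the patient's mutation causes the oxidase defect in these iPSC-derived phagocytes, and that correcting it is sufficient to restore a near-normal burst in the patient's genetic background. The result does not show whether the mutation acts through splicing, protein stability or catalysis, which would require examining the CYBB transcript and gp91phox protein.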